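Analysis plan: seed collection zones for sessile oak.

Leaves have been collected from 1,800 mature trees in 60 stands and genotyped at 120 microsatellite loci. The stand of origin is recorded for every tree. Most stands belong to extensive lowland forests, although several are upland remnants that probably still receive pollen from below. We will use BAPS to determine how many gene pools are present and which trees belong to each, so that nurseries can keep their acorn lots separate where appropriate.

Our acceptance rule is that the clustering of individual trees must score at least as well as the best clustering of whole stands. Agreement among replicates will not suffice. The maximum number of clusters, K, restricts the fineness of the starting partition, so a value only moderately above expectation could leave an upland gene pool merged with the lowlands in every run.

1. We will fix one set of trees, loci and likelihood model for all analyses.
2. We will cluster stands as groups, beginning with ten runs at K = 30, and record the highest log marginal likelihood (logML). This smaller search gives a valid benchmark because any grouping of stands is also a grouping of trees, and its score is calculated analytically.
3. We will cluster individual trees in replicate at K = 30, 100, 300, 500 and 800, distributing runs across computers by script.
4. We will stop raising K only when the best score has reached or passed the benchmark and has ceased to improve. A plateau beneath it will be recorded as a failed search. These ceilings rest on limited experience with BAPS 5, so our scores will determine whether to go higher.
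5. If our version permits, we will also launch an individual search from the best grouping of stands, which may succeed with a much lower ceiling.
6. We will retain the highest-scoring partition and compare tree membership between the two routes. Posterior odds under a uniform prior will be calculated as exp(logML_A − logML_B).
7. Only then will we estimate admixture. The report will give every ceiling and the scores at both levels.

Stands planted from mixed sources would weaken the benchmark, in which case we will rely on increasing K. Small clusters will be screened for close kin, and we will not claim that the optimum is global.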